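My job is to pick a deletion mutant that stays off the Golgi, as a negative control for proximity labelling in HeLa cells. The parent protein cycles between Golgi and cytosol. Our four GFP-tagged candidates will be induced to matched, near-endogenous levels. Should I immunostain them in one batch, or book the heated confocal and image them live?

Overexpression is the obvious worry, but matched, modest induction covers that. What bothers me is judging a partly mobile substance after chemical treatment, which can shift or remove things selectively. Even sturdy structures aren't predictable: in resin-embedded muscle, collagen's X-ray peaks can vanish while filament peaks remain, and nobody knows why.

Here, staining could erase real Golgi binding, handing me a "negative" control that still targets. Conversely, a badly targeted mutant can look normal beside dispersed ones, probably because its soluble pool washes out.

So I'll book the confocal. Using an independent Golgi marker at 37°C, I'll measure the Golgi's share of total background-subtracted GFP in 20–30 living cells each, alongside wild type and free GFP. Since labs disagree about these artefacts, I'll check fixed dishes too, but choose the candidate whose live share is nearest free GFP's.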